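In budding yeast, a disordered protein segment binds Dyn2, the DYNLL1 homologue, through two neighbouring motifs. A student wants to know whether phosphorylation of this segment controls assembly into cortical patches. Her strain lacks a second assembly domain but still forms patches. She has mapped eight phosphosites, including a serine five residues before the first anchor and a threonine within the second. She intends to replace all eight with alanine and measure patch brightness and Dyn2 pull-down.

The upstream serine probably lies within the strand that Dyn2 grips, as the anchor threonine does. Each alanine could therefore remove a phosphate and damage a contact. Tandem motifs reinforce each other, so two mild defects can compound, and this strain has no backup assembly domain. Dim patches would thus have two possible causes. It follows that her main mutant should spare both anchors, at least five preceding residues each and a short trailing margin. She should test the spared sites separately, alone and together, checking these borrowed boundaries by quantitative pull-down.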